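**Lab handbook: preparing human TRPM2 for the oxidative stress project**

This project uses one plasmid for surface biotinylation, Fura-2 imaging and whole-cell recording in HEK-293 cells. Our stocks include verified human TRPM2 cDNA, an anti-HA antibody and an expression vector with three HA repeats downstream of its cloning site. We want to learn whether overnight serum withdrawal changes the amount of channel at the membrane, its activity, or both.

1. **Design the protein to end after one HA copy.** Reading through all three nearly eliminates the H2O2 response and greatly weakens ADP-ribose currents. Shortening the tag to one largely restores both. The repeats probably disturb the NUDT9H gating domain, although the mechanism is unsettled. Do not rely on a flexible linker, which is untested.

2. **Join the channel to the first repeat.** Replace the native stop with a short junction, such as a unique restriction site. Keep it in frame so that the epitope is translated.

3. **Place a stop immediately after that repeat.** This is the step that protects function. Use mutagenesis, or encode one HA and a stop in the reverse primer, ahead of the cloning site.

4. **Sequence the construct.** The remaining repeats must lie beyond the stop. A gel will not reliably distinguish such similar protein sizes.

5. **Image tagged, untagged and mock-transfected cells together.** Record Fura-2 responses to 10 mM H2O2. Untagged channel defines normal activity, and mock cells define background. This check matters because evidence for the rescue is limited and full equivalence is unproven.

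6. **Patch the same three groups.** Use 0.2 and 0.6 mM ADP-ribose to cover moderate and strong stimulation. Match free pipette calcium, for example at 1 µM, because it affects activation. Divide peak current by capacitance to correct for cell size.

7. **Confirm detection after biotinylation.** Surface detection with one copy still needs validating. For faint bands, improve the blot or load more protein instead of adding repeats. A band cannot replace steps 5 and 6, since impaired channels also reach the surface. Once all checks pass, begin serum withdrawal.

8. **Revalidate if you change species.** In sea anemone TRPM2, triple HA preserves ADP-ribose currents but creates an H2O2 response, so test both stimuli for gains and losses. None of this shows that triple tags harm unrelated proteins.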